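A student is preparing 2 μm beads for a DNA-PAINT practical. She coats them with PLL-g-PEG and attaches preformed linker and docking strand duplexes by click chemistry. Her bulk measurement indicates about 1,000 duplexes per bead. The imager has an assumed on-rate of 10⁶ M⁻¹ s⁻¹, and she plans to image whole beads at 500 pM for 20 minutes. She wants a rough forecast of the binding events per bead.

**When does loading badly overstate usable sites?**

It can do so on streptavidin beads saturated with linker and hybridized afterward, where imagers may find a thousandfold fewer sites than nominal capacity.

**Does that describe her beads?**

It does not. Her duplexes are preformed, clicked onto PLL-g-PEG and roughly 100 nm apart. This chemistry gives about the expected counts, though evidence is limited, so she can use her loading figure.

**What should she forecast?**

Multiplying sites by k_on × c × t gives 1,000 × 0.6, or about 600 events per bead, which her first movie can confirm.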